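A growth-based yeast two-hybrid assay can miss an interaction when one partner is rapidly destroyed by the proteasome. In the split-ubiquitin system in Saccharomyces cerevisiae NMY51, the TORC1 subunit Tco89 as bait and the unstable protein Rts3 as prey give no signal on ordinary plates. They do give one on plates containing the proteasome inhibitor MG-132 together with DMSO and SDS. Ordinary plates alone would lead you to score the pair as not interacting.

In nitrogen-starved cultures, Rts3 disappears within minutes of amino acid refeeding because nutrients trigger its TORC1-dependent destruction by the proteasome, and the MG-132 mixture markedly slows that loss. Ordinary plates therefore probably fail because the prey is degraded. The mixture could instead raise the signal another way, such as by stabilizing the bait or the released reporter transcription factor.

Add 75 µM MG-132, 0.5% DMSO and 0.003% SDS to the selective and growth-control synthetic dextrose (SD) agar, and score after three days at 30°C. The gain in signal belongs to the whole mixture, so copy it before varying its parts.

Spot the test pair and control preys on plain plates, plates with only DMSO and SDS, and plates with the full mixture, and immunoblot both fusions. A pair-specific signal only with the full mixture, together with more of the unstable partner, supports masking by degradation, though it does not exclude other drug effects. A signal with DMSO and SDS alone, but not on plain plates, points to those additives, and growth of the negative control on selective plates points to background. If the partner's level does not rise, a signal suggests another drug effect, and a negative remains uninformative.

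Don't assume that the recipe carries over to other unstable proteins, an unstable bait, other strains, or nuclear Gal4 or LexA assays. Run the same check there first.

Ordinary plates are still right for a pair that already gives a clear, controlled signal. Inhibiting the upstream kinase TORC1 with rapamycin also protects Rts3 in refed cultures, but don't assume that this carries over to plates, where it risks suppressing the growth you are scoring. The MG-132 mixture does give a signal on plates, so it is the reasonable first thing to try.

When a pair with a proteasome-degraded partner scores negative, retest it on the full MG-132 mixture, with these controls, before concluding that the proteins do not interact.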